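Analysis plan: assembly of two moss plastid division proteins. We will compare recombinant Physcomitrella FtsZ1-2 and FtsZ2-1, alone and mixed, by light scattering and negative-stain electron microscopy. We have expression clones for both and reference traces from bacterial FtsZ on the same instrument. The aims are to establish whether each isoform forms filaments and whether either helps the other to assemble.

All comparisons will use tag-free protein at 25 °C in 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. We will set the pH with KOH because sodium inhibits activity. Conventional and stroma-like buffers are poor starting points, since both isoforms aggregate near neutrality and those aggregates would contribute to the signal. Higher KCl also precipitates them. Purification will therefore be alkaline from lysis onward.

We will record scattering at 350 nm from 7.5 µM protein, with and without 5 mM GTP. A rise will count as assembly only if grids prepared after 5–10 minutes show filaments with GTP and none without it. An initial lag, or a failure to disassemble within ten minutes, is expected and will not exclude a run.

The mixture will contain 3.75 µM of each isoform, so that extra protein cannot be mistaken for cooperation.

Because the solubility evidence is limited and qualitative, we will first centrifuge an aliquot and measure what remains dissolved. Rates will be reported as applying to pH 10, and may differ in chloroplasts.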